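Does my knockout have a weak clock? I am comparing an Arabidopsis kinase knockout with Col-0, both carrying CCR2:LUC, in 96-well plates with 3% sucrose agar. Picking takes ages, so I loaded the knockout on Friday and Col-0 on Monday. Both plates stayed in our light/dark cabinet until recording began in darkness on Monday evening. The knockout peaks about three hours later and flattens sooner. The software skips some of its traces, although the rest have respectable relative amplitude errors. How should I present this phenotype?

Repeat the experiment before calling it a phenotype. Your knockout had three light/dark cycles in the wells, while Col-0 had none. That alone can increase damping, cause failed fits and delay phase by about an hour per cycle.

Sow both genotypes together and finish entraining them on growth plates. At about six days old, load both late in the light period and record from that dusk. If picking takes too long, run smaller batches with staggered sowing dates and both genotypes in each.

Fit an identical window covering at least three cycles by FFT nonlinear least squares, and read phase at the second circadian peak. The skipped traces matter because dropping them hides your weakest rhythms. Report their percentage and give each a relative amplitude error (RAE) of 1. Then calculate (sum of fitted RAEs + number of failures) / total seedlings, where higher means weaker.

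The evidence for this handling effect comes from one laboratory. You can check it with same-age Col-0 loaded on Friday and Monday.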